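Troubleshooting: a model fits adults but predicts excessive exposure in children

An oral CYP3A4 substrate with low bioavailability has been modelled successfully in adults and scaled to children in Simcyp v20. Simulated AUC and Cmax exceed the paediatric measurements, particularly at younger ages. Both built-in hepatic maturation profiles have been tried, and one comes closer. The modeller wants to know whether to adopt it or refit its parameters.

Examine the gut settings before doing either. In v20, Salem (profile 1) comes with intestinal CYP3A4 that starts below adult levels and matures. Upreti (profile 2) comes with no intestinal ontogeny. Your comparison therefore changed two organs.

Oral AUC equals dose × fa × Fg × Fh / CL, where the fractions are those absorbed, escaping the gut and escaping hepatic first pass. When Fg is low, exposure varies almost inversely with gut activity, and an unsuitable curve can cause roughly twofold errors. Refitting the liver could merely hide them. This matters little with low gut extraction or intravenous dosing.

1. Select each hepatic profile and write down the accompanying intestinal settings. Other versions may pair them differently.
2. Enter an identical gut curve explicitly for both hepatic profiles and compare the runs. This is the essential correction.
3. Do this for maturing, flat and Upreti gut curves, creating the last by copying Upreti's hepatic parameters into the intestine. Do not alter CYP3A5 ontogeny.
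4. Export liver and gut abundance, Fg and clearance by age. Verify that more enzyme in either organ reduces AUC.
5. Compute FE = predicted/observed for AUC, Cmax and trough. With sparse sampling, take predicted Cmax at the observed peak time. Bias is 10^mean(log10 FE). Absolute average fold error is 10^mean(|log10 FE|), which is acceptable up to 2 and good up to 1.25.
6. Regress FE against age, and select for small error and a nearly zero slope. If the better liver profile depends on the gut curve, report that these oral data cannot identify hepatic maturation.

Applying Upreti to both organs may remove much of the overprediction, but it has little supporting evidence and findings vary between laboratories. Verify it for your drug, watching for underpredicted troughs. A better fit does not prove the biology, since intestinal mRNA and protein measurements disagree about expression in young children.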